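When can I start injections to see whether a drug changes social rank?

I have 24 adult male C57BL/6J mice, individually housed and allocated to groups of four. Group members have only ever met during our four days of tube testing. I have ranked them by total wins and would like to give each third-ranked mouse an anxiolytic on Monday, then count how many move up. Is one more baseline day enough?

Hold off on dosing. Singly housed strangers that meet only in the tube tend to keep trading ranks over the first week, so your third-ranked mice could easily climb without any drug. The tube probably offers too little territorial contact to establish dominance. The most useful change is to let them meet in each other's cages.

1. Check that group members come from different litters and match within two weeks of age and roughly two grams. Keep them singly housed, starting five to seven days ahead.
2. Run resident-intruder sessions for all pairs, once in each animal's home cage, for 30 to 60 minutes under dim red light. Four mice need n(n−1) = 12 sessions, taking about six days. Watch for injuries.
3. Add up each animal's time spent fleeing, avoiding, curling up and fending upright. Divide his total by both opponents' combined total. Larger fractions point to lower tube rank. Raw durations predict less well, and attacks and matched weights are poor guides.
4. Restart the baseline with seven or more daily tournaments, each containing two round robins, the second in reversed order.
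5. Test whether the hierarchy is real, because total wins will sort even coin tosses. Follow Elo ratings, which weight surprising results more heavily. Rate stability between successive round robins from zero (all ranks changed) to one (none changed). Count each pair's consecutive repeat outcomes up to four, returning to zero on reversal. Compare stability and repeat counts with simulations in which winners repeat half the time.
6. Dose only after at least four round robins with identical ranks, and include vehicle controls. Expect first place to be firmest, without assuming the same of last place.

This advice rests on C57BL/6J males in a single laboratory, and other labs have had mixed results, so check how often winners reverse in your groups. If you want to credit the cage sessions for any improvement, run tube-only groups on the same timeline, since practice also accumulates.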